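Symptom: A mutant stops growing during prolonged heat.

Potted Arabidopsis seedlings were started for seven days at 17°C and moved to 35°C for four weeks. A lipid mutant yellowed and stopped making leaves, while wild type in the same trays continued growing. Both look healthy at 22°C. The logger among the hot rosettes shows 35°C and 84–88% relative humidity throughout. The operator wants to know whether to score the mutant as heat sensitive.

Diagnosis: Growth failure can mislead when pots spend weeks above about 32°C at an ordinary humidity near 60%. Plants may then stall below their real temperature limit, probably from water stress. Here, the air at plant height stayed above 80% for the whole exposure, and neighboring wild type kept growing. The straightforward reading holds: the line is heat sensitive under these conditions. Leave the chamber settings alone and complete the usual characterization.

Procedure:

1. Record survival, leaf number and rosette diameter for each plant, and photograph the trays.
2. Express each genotype's growth at 35°C relative to its own growth at 22°C, so that a generally smaller line is not penalized for its size.
3. Repeat the run with randomized pot positions. Test for an interaction between genotype and temperature, treating independent runs as the replicates for temperature.
4. For lipid analysis, collect expanded rosette leaves after 25–30 days. Avoid dying tissue, whose composition reflects damage. If the mutant declines sooner, sample both genotypes together beforehand, and note that early samples may understate acclimation.
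5. Prepare fatty acid methyl esters and measure them by gas chromatography. Calculate the double bond index as Σ(mol% × number of double bonds)/100. Wild type grown this hot should be in the neighborhood of 1.5, with less 18:3 and 16:3 than its cool controls.
6. Test an independent allele or a complemented line before attributing the sensitivity to the gene.
7. Collect seed from the plants at 22°C, since even wild type is unlikely to be fertile at 35°C.

Report the phenotype with the temperature, duration, lighting and logged humidity. To locate the mutant's actual limit, add intermediate temperatures, because this run shows only that it lies below 35°C.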